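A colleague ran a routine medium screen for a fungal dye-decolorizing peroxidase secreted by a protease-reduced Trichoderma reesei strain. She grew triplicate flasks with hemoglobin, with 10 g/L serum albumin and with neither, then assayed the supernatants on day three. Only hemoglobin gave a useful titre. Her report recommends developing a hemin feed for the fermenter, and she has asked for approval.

The screen does not yet justify a hemin feed, because it lets albumin stand for all proteins. For manganese peroxidase in Aspergillus niger, albumin yields only a sliver of hemoglobin's benefit and can depress activity at 10 g/L. Yet soy protein and skim milk, which supply no heme, can yield all of it, while hemin may have no effect. This holds even with the protease regulator prtT deleted, so her protease-reduced host does not settle the matter.

Laboratories disagree about hemin, and Trichoderma may behave differently. She should check by repeating the screen this way.

First, she should add the missing treatments, which are 5 g/L soy protein and 7.5 g/L skim milk. Both should come from 50 g/L stocks autoclaved for 15 minutes. Hemoglobin should be filtered, as autoclaving weakens that benchmark.

Second, she should run unsupplemented, hemin-only and protein-plus-hemin flasks alongside, dissolving the hemin that day. Including 5 g/L casamino acids everywhere will help exclude simple amino acid feeding.

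Third, she should bracket each dose and assay on four successive days. One harvest can miss controls declining while supplemented cultures climb. The A. niger starting conditions are 25 °C, initial pH 4.5 and 200 rpm, which she should retune for her host.

Fourth, she should compute (supplemented − unsupplemented)/(hemoglobin − unsupplemented) from blank-corrected readings at the same time and protein dose. If soy or milk reaches about one, that titre requires no added heme. The feed deserves development only if hemin itself improves activity.

Finally, if protein works, she should turn to proteolysis and secretion. Diversion of proteases remains a hypothesis, which she can probe by tracking the enzyme in cell-free spent broth with and without protein or inhibitors. Before adopting either supplement, she must confirm that the process tolerates an undefined medium and harder purification.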